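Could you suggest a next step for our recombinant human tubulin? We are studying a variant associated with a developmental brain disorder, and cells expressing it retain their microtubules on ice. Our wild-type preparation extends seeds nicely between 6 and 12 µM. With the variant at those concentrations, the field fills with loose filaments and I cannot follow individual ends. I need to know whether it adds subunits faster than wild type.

Your variant probably nucleates in solution at these concentrations. Dilute it, pure, through 4, 3, 2, 1 and 0.5 µM, continuing even where wild type cannot grow. Wherever seeds extend cleanly, measure several concentrations and fit growth rate against concentration as v = kC − b. If the proteins' usable ranges do not overlap, compare their slopes, which reflect apparent on-rates.

Only if every dilution fails, compare a 1:1 variant and wild-type blend with wild type at equal totals. Choose totals whose wild-type half cannot grow alone, verify this, and attribute the rates to the blend.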